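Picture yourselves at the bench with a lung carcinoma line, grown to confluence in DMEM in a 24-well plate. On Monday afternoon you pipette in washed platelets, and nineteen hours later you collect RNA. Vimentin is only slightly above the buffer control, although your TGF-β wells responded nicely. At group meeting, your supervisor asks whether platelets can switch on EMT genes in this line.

Answering "hardly" could blame the cells for something the medium did. DMEM carries about 1.8 mM calcium, which probably sets platelets off before they land. So rerun the plate, adding EGTA just ahead of the platelets. Center your doses on 2 mM, roughly matching the calcium, and use half-millimolar steps, because beyond 3 mM you may lose nearly everything. Keep whichever dose gives the most induction while sparing attachment, resting expression and the TGF-β response. This rests on little evidence, so include wells without EGTA and see for yourselves.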